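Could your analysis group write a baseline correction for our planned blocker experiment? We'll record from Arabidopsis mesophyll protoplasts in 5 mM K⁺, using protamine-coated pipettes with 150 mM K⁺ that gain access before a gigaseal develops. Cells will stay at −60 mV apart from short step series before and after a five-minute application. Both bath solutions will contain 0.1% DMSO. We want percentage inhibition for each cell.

A solvent effect would be most people's query, but your DMSO is constant throughout. The harder issue is that correction assumes a specimen stays essentially the same between readings. If the standby condition is damaging it, subtracting a baseline only hides the damage.

Your standby is −60 mV without a prior gigaseal. Under those conditions, these protoplasts often draw progressively more inward current until the recording collapses. That could mask inhibition of inward current, or leave no second series to analyse. The behaviour is unexplained, and known from just one laboratory.

Before we write any code, please move the holding command to 0 mV, starting before contact. Wait for the current to decrease and stop drifting, usually within ten minutes, and verify input resistance and access with small steps. K⁺ channels remain open there, so we will leave out ordinary leak subtraction, and we will flag growing inward current as impending failure. Keep the cell at 0 mV for 20–30 seconds between sweeps and for the whole blocker application.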